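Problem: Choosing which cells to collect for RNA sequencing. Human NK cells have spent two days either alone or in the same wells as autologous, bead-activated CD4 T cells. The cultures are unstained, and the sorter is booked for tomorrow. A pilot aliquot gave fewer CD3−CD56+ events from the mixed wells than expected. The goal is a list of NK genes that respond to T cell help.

Most people would pool more wells and protect purity with a CD4-negative gate or magnetic CD3 depletion. That can deepen the loss. NK cells acquire CD3 during contact and may stain dimly for CD4, so exclusion probably removes helped cells and flattens the expression differences you want.

Identify NK cells positively instead:

1. Disperse conjugates with EDTA and pipetting, then gate live singlets tightly.
2. Select CD56+ cells expressing NKp46 or CD16. CD56 alone admits some activated T cells.
3. View CD3 against CD4 last. Keep negative and dim events, rejecting those as bright as T cells in the same well. Sort both conditions this way.
4. Aim for at least 95–98% NK-marker-positive live cells, with under about 0.5% T cells or conjugates. Dim CD3 alone is not contamination.

This gate and the expression bias are reasoned rather than established. To check, sort CD3-dim cells separately, confirm single cells by microscopy, and compare CD5, CD4 and CD40LG transcripts with sorted T cells. Borrowed protein should bring little RNA. Next time, dye-label NK cells before mixing.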